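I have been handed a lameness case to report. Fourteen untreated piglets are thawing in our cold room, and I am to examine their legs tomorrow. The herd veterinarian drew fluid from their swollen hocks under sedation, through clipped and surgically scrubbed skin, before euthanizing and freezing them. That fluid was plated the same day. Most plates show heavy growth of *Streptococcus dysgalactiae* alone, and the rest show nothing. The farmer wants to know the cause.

Ordinarily I would match the cultures to the lesions and name the pathogen. The weakness of that reading is that a plate cannot tell me whether its bacteria came from the joint or were picked up on the way in.

That matters greatly when someone swabs through the skin of a thawed carcass. Skin organisms have had time to multiply, a short flaming leaves some alive, and the incision takes them inside. For that job I would use 70% alcohol, let it dry before flaming, and start with a normal-looking joint as a control.

But when were these samples taken? The fluid came from living piglets, through surgically prepared skin, before anything went into the freezer. Nothing happening in the cold room can reach those plates. Tomorrow's examination is only for lesions, so I need no burner, and control swabs from thawed legs would tell me nothing about how cleanly the fluid was drawn. I will proceed normally.

1. I will match each plate to its piglet and hock, and confirm the identification and amount of growth in the bench record.
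2. I will open the sampled hocks and note pus, fibrin, thickened synovium and cartilage damage, then look over the other joints.
3. Where heavy pure growth accompanies lesions, I will diagnose arthritis due to *S. dysgalactiae*.
4. Where culture and appearance disagree, I will fix synovium for histology and tell the pathologist it has been frozen.
5. I will report the blank plates as no growth, remembering that fluid culture can miss an infection.

A needle can occasionally collect a stray skin organism, but that is a poor explanation for abundant pure growth of the same joint pathogen in animal after animal. If the lesions agree, I will give the streptococcus as the cause.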